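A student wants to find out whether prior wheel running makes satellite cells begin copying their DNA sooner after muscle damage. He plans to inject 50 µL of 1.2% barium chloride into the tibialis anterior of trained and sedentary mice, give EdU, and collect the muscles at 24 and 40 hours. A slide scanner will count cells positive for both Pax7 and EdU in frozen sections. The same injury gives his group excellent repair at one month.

**1. What should he change first, and why?**

He should give both groups 10 µL at the same concentration. Using 50 µL destroys more satellite cells and postpones division within the tissue, so sections are affected too.

**2. Why is excellent repair misleading?**

The volumes give similar proliferation by about day four, so later success hides the early distortion.

**3. How should he check the revised injury?**

He should divide Pax7 counts in injured sections by those in matched uninjured sections, expecting roughly a third to a half, and report counts beside EdU percentages.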